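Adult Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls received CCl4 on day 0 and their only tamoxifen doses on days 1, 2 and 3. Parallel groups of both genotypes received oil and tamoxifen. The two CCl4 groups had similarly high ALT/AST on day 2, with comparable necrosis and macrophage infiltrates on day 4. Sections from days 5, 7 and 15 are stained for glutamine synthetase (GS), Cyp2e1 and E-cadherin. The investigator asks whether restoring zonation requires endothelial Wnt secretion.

Compare the marker domains between genotypes over time, and interpret them as recovery in the usual way. The justification follows from how a late section comes to look as it does.

Its pattern reflects the original damage, the subsequent rebuilding and the effect of deletion alone. Original damage becomes a problem when endothelial Wls is lost before dosing, because such mice may escape injury even with some Cyp2e1 remaining. Here, tamoxifen began on day 1, so both genotypes met CCl4 with normal zonation. Their enzymes and histology confirm equivalent starting lesions. The oil groups show what deletion does by itself, which leaves rebuilding open to direct assessment.

For each marker, divide positive area by tissue area, average the fields within each mouse, and plot those values by day beside the matching oil group. Compare genotypes using mice as the replicates.

Controls should approach baseline around day 7. E-cadherin normally spreads through day 5, so give later sections more weight. If mutants still have little GS, narrow Cyp2e1 and perivenous E-cadherin on day 15, conclude that restoring zonation requires endothelial Wnt secretion.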